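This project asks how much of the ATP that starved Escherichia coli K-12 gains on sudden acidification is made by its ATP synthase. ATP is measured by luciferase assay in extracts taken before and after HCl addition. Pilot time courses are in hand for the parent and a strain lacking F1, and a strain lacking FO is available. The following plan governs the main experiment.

Each ATP trace arises from all the reactions making and consuming ATP in the cell. A deletion strain therefore represents background only if the rest of its metabolism survives starvation. An F1 mutant may stay flat because substrate-level production has also failed, while a metabolically sound FO mutant may still respond to acid. Evidence for this is limited and may not extend to E. coli, so we will test both strains directly.

1. We will verify both deletions and grow all three strains at matched pH and aeration.
2. Cells will starve for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate. These starting conditions come from Zymomonas and may need adjustment.
3. Every batch will move into 10 mM phosphate and be split three ways. Portions will receive HCl titrated to lower the pH by 3.5 units, a mock addition, or 5 mM glucose.
4. We will tabulate absolute ATP per biomass beside fold changes, and compute R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
5. The glucose response will decide which mutants enter the analysis, because glucose yields ATP without the synthase. A mutant responding far below the parent will be excluded, and its flat acid trace labeled inconclusive. Neither a correct sequence nor good viability will override this decision.
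6. For each eligible mutant, R(parent) − R(mutant) after acid will provisionally estimate the ATP requiring intact synthase. Any rise left in the mutant will be listed as unexplained. Without an eligible mutant, we will calculate no share.
7. We will cross-check ATP hydrolysis in washed membranes from each strain, including parent membranes given 100 µM DCCD, an FO inhibitor, for 30 minutes. Activity in the FO mutant could reflect retained F1, but would not demonstrate synthesis.

Our conclusions will not extend to oxidative phosphorylation during growth.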